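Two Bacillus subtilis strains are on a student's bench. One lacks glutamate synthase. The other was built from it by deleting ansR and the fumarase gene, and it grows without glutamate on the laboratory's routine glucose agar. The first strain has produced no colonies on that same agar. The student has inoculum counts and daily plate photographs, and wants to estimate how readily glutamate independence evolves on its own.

Most people would divide colonies by cells plated and declare suppressors rare, trusting the constructed strain as a positive control. Consider what produces the count, however:

Expected colonies ≈ Σ Mᵢ(S) × Pᵢ(S).

Here Mᵢ is the number of lineages of genotype i that arise, and Pᵢ is their chance of becoming visible at ammonium concentration S. The control shows only that P is high for the finished double mutant, whose M is tiny. Single ansR mutants are far commoner, but their inefficient, reversed aspartase route can leave P near zero on routine agar. Every term is then small.

Raising S lifts P for those common mutants. It might also lift M through slight parental growth, although that contribution is inferred.

Therefore change S before adding cells. Compare 25 and 134 mM ammonium sulphate, each with and without 74 mM urea. Plate about 10⁷ washed cells and count for at least eight days at 37°C, expecting most colonies with both additions. Use an osmotically matched control to check salt effects, and an aspartase-deficient parent to check the route. Quote each frequency with its medium.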